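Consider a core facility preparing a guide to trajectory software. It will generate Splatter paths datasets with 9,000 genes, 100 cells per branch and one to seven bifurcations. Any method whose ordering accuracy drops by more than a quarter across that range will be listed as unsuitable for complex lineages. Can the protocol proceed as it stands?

This rule treats a manufactured standard as equally sound at both ends of a series. When the standard itself degrades along the series, even a good method can appear to decline.

The standard here is the simulated tree, whose later branches may curl back beside earlier ones. Methods that bridge those gaps will lose accuracy and could be wrongly listed as unsuitable.

Such short-circuits grow more frequent with bifurcation count in Splatter's paths mode, and they damage some methods far more than others. The protocol therefore needs a screening stage. Colour each embedding by true branch and, as a provisional index, calculate the fraction of nearest-neighbour edges joining branches that share no branchpoint. Apply the rule only across levels where these edges are uncommon. Before listing any method as unsuitable, reproduce its decline on well-separated trees from another simulator, such as PROSSTT.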